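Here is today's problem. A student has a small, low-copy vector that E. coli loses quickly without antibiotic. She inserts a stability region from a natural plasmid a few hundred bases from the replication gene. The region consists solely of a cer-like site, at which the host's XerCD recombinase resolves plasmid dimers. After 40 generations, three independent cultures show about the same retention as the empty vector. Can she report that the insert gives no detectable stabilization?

She should report exactly that, for this vector and host, giving plasmid-bearing colonies as a fraction of all colonies on nonselective plates. When would we hesitate? A type IA partition cassette makes ParB, which can spread from parS and silence nearby replication genes, concealing its own benefit. There we would flank the insert with lac operators and put lacIq on the backbone to keep them occupied. But her insert is just a resolution site, and XerCD does not spread along DNA. There is nothing to confine, so her direct comparison stands.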